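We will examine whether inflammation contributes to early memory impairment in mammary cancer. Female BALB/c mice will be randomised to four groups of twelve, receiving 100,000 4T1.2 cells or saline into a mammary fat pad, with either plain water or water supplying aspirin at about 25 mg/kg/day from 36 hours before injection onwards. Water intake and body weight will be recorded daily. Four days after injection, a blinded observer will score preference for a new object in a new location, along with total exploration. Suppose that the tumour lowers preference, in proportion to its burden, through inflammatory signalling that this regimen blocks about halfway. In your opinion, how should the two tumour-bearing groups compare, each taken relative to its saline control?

I first ask whether the two tumour groups would carry the same burden. Aspirin might slow growth, and subtracting the saline controls would not cancel that. If it halved both burden and signalling, only a quarter of the deficit would remain. But halving burden in four days means losing a whole doubling, or half the engrafting cells, which is a lot to ask of low-dose aspirin against this aggressive line. Even a 10–20% reduction would only move the remaining deficit from 50% to 40–45%.

Next I wonder whether aspirin's own effect on behaviour really cancels, since that requires similar dosing in tumour and saline mice. Sick animals might drink less, but these tumours will be tiny on day 4, so a substantial difference is unlikely. The intake, weight and exploration records would reveal one.

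I therefore expect both tumour groups to fall below their own controls, with the aspirin group showing about half the deficit of the plain-water group. For illustration, if both controls scored 70% and untreated tumour-bearing mice scored 56%, the aspirin-treated ones should score about 63%. That partial rescue would mainly reflect reduced inflammatory signalling at a similar tumour burden.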